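Round microglia glow brightly when a mixed rat brain culture is stained with the lectin IB4. Their branched counterparts, the same immune cells in another state, can fade into the background. A count of glowing cells therefore falls short, and an antibody that labels both shapes is needed for the total.

Protein blots can mislead in a related way. Attach a tag to a protein's tail, and an antiserum raised against that tail may no longer bind, possibly because it requires an exposed end. The protein seems to have disappeared. In each case the reagent works beautifully on the familiar form, which says little about the others.

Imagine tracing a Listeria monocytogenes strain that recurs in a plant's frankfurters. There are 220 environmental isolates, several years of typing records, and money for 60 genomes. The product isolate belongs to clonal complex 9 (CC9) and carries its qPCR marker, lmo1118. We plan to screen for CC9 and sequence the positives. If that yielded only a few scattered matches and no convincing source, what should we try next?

Before collecting more swabs, consider that every isolate would have been admitted or refused on one trait. Such a gate shuts out variants along with strangers. The product isolate is our round cell or untagged protein, and the source could be sitting among the negatives in the freezer. Unlike the blot, this would not be rescued by aiming at another part of the same target, because the whole gene can be lost.

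Isolates lacking lmo1118 can be almost indistinguishable, across the genome, from those carrying it. Return to the negatives, then, and eliminate only those that demonstrably belong to another complex, testing in the order of frequency given by the plant's records. Calibrate each cycle threshold cutoff with known positives and negatives at similar input, such as 5–15 ng of DNA. Put it just above the early cluster of true positives, since a generous cutoff could misassign a real match. Confirm the species of whatever stays unassigned, sequence it, and identify matches by genome-wide distance, whatever the marker says.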